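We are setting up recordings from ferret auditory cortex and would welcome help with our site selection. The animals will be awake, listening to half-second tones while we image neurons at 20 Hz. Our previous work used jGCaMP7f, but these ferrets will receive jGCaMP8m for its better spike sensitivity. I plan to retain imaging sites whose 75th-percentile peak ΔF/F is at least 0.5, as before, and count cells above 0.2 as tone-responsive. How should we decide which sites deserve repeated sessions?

A tone-evoked peak arises when an indicator converts a burst of spikes into fluorescence and the microscope samples the result. Its height depends on that whole sequence, so single-spike sensitivity does not predict it reliably. In lightly anaesthetized mouse visual cortex at 30 Hz, jGCaMP8m gives grating peaks similar to jGCaMP7f, while 8f gives smaller ones and 8s larger ones, although all three have larger single-spike responses. For awake ferrets at 20 Hz, treat the ratio as unknown.

First, record healthy 8m control animals with your half-second tones at 20 Hz. Take each cell's peak ΔF/F at its preferred tone and calculate each site's 75th percentile across all cells. Keep baseline, neuropil correction and cell inclusion as before, and compare these values with your old ones.

Replace the 0.2 floor with a statistical test, such as a one-way ANOVA at P < 0.01 for increased fluorescence during tones.

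Set the site cutoff at the lower end of the 8m control range, and schedule repeated sessions for the sites that reach it.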